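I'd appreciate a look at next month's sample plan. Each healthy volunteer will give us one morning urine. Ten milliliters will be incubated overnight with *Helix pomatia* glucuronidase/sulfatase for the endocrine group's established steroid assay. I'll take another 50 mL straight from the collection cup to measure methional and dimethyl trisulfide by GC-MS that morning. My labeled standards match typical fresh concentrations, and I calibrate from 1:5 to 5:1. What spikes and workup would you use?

Use the spikes you already have. Larger ones are needed when these odorants are measured in urine incubated with the snail enzyme, where both typically reach ten to fifteen times their fresh levels despite having no obvious conjugation site. In your plan the enzyme goes only into the steroid portion, so it has no bearing on your measurement.

1. Add each labeled standard to your aliquot in an amount equal to its analyte's expected fresh concentration × 50 mL. This aims for a ratio near 1:1.
2. Add 25 mL of dichloromethane and stir for 30 minutes.
3. Separate the volatiles by solvent-assisted flavor evaporation at 50 °C.
4. Extract the aqueous distillate again with dichloromethane, and combine the organic phases.
5. Dry the extract, bring it down to 100–200 µL, and inject it.

Read the ratios against your existing calibration, and report the results as methional and dimethyl trisulfide concentrations in fresh urine.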